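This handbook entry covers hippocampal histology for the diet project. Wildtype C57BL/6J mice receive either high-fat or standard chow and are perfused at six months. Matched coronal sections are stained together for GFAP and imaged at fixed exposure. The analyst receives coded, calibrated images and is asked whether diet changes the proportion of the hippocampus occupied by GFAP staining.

1. Use ordinary total coverage, because these mice have no plaques. Additional size filtering matters when GFAP gains around plaques might be canceled by losses elsewhere. That effect varies between labs and should be checked in plaque-bearing cohorts.
2. Hold the threshold constant and inspect the overlays, so that all animals are judged alike.
3. Compute 100 × Σ stained area / Σ hippocampal area per mouse, so that sections contribute according to their size.
4. Compare diets using these values, because sections from one mouse are not independent.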